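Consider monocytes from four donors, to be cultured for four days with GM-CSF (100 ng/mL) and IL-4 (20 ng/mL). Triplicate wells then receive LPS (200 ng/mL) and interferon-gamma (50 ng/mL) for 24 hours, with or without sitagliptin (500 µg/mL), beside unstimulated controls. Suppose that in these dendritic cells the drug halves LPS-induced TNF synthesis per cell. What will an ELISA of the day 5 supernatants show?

Let's follow one cell. It spends four days becoming an immature dendritic cell without seeing any drug, then meets LPS, interferon-gamma and roughly 1 mM sitagliptin together. TNF transcription starts within minutes, and most secretion occurs over the next several hours. By day 5 the burst has subsided, but the medium still holds much of what was released.

We might worry that this high concentration kills cells and so lowers TNF further. However, exposure lasts only 24 hours, and to distort the result much, the drug would have to remove a sizeable fraction during those first productive hours. Death late in the incubation would barely alter the accumulated TNF. Nothing given suggests rapid killing, and a viability count at harvest would help support the per-cell interpretation.

We should also allow for TNF uptake and decay, but these should remove similar proportions in both conditions, largely preserving the ratio.

We therefore expect the sitagliptin wells to contain about half as much TNF as wells given LPS and interferon-gamma alone, with unstimulated controls near the detection limit. Absolute levels will differ among donors, so we compare within each donor, using supernatants diluted into the ELISA's working range.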